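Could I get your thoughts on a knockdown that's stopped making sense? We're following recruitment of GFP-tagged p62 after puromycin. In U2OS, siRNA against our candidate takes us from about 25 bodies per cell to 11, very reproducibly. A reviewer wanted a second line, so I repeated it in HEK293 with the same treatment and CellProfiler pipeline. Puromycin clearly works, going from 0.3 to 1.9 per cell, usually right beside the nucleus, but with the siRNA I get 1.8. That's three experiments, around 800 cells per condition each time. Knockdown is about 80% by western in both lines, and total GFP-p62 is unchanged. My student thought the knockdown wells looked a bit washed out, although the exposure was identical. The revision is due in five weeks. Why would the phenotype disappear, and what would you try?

I suspect the phenotype is still there, but counting can't see it. Your HEK293 cells seem to gather p62 into one or two perinuclear, aggresome-like bodies. Recruiting half as much could make these smaller and dimmer without reducing their number, which fits your student's observation. Counts would then detect puromycin's effect yet miss partial inhibition.

To check, reanalyse the existing images for total body area per cell and mean body intensity divided by that of the remaining cytoplasm, after background subtraction. Cells without bodies have no ratio, so report their frequency too. Use raw images, check for saturation, and fix the threshold within each experiment, since automatic thresholding or rescaling in CellProfiler can hide dimming. Make sure the size limits retain large bodies. Apply the same measures to U2OS, treating each experiment as one replicate.

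The next possibility is that recruitment has plateaued, allowing knockdown cells to catch up. Start a time course this week, fixing at 30 minutes and one, two and four hours. Include puromycin with about 5 µM nocodazole, plus nocodazole alone. Blocking microtubule transport should keep bodies dispersed and may restore the difference in counts. A blot of Triton-soluble versus insoluble p62 would provide independent support.

If these all show no effect, the remaining 20% of your protein may suffice in HEK293, or the dependence may be cell-specific. With five weeks, I'd pilot HeLa in parallel, staining endogenous p62, and reserve weeks three and four for repeats, ideally with a second siRNA. Show the reviewer counts, area and intensity, and explain why the HEK293 morphology calls for the latter two.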